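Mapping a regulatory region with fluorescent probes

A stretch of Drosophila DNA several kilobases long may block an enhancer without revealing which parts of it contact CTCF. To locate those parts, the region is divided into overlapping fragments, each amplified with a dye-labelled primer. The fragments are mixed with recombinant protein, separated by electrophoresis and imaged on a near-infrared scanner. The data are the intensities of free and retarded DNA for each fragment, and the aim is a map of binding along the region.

The map depends above all on using full-length CTCF. A construct containing only the eleven zinc fingers is attractive because it should be easier to purify, but it can pass over authentic sites and leave false gaps. A sensitive scanner cannot detect a complex that never formed. It is unsettled whether the fragment lacks helpful residues or simply folds poorly, and no general miss rate is known.

1. Fuse the complete coding sequence to GST and express it in E. coli, which yields sufficient active protein. Verify that the product, calculated at about 120 kDa, is intact. Respond to degradation first with remedies such as cooler induction.
2. Prepare overlapping probes of 150–250 bp. Label a known site and an unrelated fragment with the same dye, and plan a reaction containing GST alone.
3. Combine each probe with 0.2 µg of fusion in PBS at pH 7.4 containing 5 mM magnesium chloride, 1 mM zinc chloride, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/µl poly(dI-dC). Allow 15 minutes at room temperature.
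4. Run a 3.5% native polyacrylamide gel in TAE for three hours at 12 V/cm and 4°C, then scan it. The low percentage accommodates the large complexes.
5. Repeat unshifted fragments over a range of protein amounts. Draw a gap on the map only where full-length protein produces no complex across a range that shifts the known site.
6. If a positive fragment contains closely spaced motifs, consider a fingers-only companion, which can separate singly and doubly occupied DNA. Use equal molar amounts, calculated as pmol = ng ÷ kDa. Its failure to bind never overrules a well-controlled shift by the complete protein.
7. Resolve doubts about specificity by mutating the motif.

The finished map shows where CTCF is able to bind. Even a strong site may be vacant in cells, so occupancy requires its own test.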